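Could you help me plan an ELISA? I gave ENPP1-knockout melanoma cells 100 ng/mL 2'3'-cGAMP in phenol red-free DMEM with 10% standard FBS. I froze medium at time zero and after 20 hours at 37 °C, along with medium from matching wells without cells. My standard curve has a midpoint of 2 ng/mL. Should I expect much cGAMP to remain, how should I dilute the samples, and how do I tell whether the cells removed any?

A hasty calculation from the first and last samples would blame the cells for cGAMP that the medium destroyed. Expect substantial loss, possibly nearly complete, even with knockout cells.

Most of a dose can survive overnight when ENPP1-negative cells are kept in charcoal-stripped FBS, which can lack cGAMP-hydrolyzing activity. Your medium contains standard FBS, however, and that supplies soluble ENPP1 regardless of the cells' genotype. The usual expectation of degradation is right, so proceed as follows.

1. Thaw the samples on ice and assay them promptly, because the serum enzyme is still in the tubes.
2. Divide the expected concentration by the curve's midpoint to get the dilution factor. For time zero, 100 divided by 2 calls for 1:50.
3. Run the 20-hour samples, with and without cells, at the lowest dilution your kit permits and at 1:10. Keep an aliquot in case either needs repeating.
4. Include unspiked medium at the same dilutions, and match the medium content of the standards to that of the samples. Interference matters more when samples are barely diluted.
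5. Multiply each in-range reading by its dilution factor. Calculate recovery as the final concentration divided by the time-zero concentration. Report readings below the quantification limit as upper bounds.
6. If both recoveries are measurable, calculate cell-dependent loss as 1 − (recovery with cells / recovery without cells).

Similarly low recoveries would mean that the medium is enough to explain the loss. If both final samples are below the limit, you cannot estimate the cells' contribution, because the serum left too little to compare. In that event, repeat the experiment with samples taken during the first few hours, and apply the same formula at a time when the cell-free wells still contain plenty of cGAMP.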